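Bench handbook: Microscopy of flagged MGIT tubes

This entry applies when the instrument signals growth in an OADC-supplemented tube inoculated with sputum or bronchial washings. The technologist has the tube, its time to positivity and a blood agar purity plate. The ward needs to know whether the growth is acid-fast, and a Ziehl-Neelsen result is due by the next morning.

A smear reading counts only bacilli that survive rinsing. Heat alone anchors broth poorly, so positive cultures can read negative.

1. Air-dry 30–50 µL over a 1 cm circle to form a thin film.
2. Heat at 65°C for 2 hours for initial fixation.
3. Leave it uncovered, facing the closed cabinet's germicidal UV-C lamp, for at least 4 hours. This crucial step makes the broth's albumin hold the cells.
4. Stain alongside identically treated uninoculated medium, because debris also sticks and false-positive rates are unknown.
5. Handle slides as infectious, since bacilli may survive.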